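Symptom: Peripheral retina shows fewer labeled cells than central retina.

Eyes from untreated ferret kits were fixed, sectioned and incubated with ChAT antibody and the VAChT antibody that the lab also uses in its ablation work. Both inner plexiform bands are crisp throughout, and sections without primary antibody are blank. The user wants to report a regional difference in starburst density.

Action: Proceed with the ordinary count. This antibody needs extra scrutiny when it carries a toxin into a living eye, where horizontal cells can die as extensively as starburst cells despite selective staining. Such experiments require a survey of all layers with calretinin or calbindin. These eyes were untreated and met the antibody after fixation, so there was no opportunity for killing. Count ChAT-positive somata per millimeter at defined eccentricities, keep section thickness constant, compare regions within each animal, and report the difference you find.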